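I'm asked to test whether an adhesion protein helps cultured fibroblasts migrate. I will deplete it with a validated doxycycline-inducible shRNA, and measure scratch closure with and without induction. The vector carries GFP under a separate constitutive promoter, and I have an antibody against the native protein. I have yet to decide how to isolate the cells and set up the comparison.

A fluorescent marker in an inducible depletion makes me pause, because appendages can interfere with a protein's work. A light-driven pump, for instance, can lose its current when a tag is joined to its tail. Fluorescent degron fusions can similarly weaken the uninduced control, leaving depletion with no visible effect.

But that requires a physical attachment. My GFP is made as a separate protein, and the shRNA acts on the message. The target in uninduced cells is entirely native.

So I'll simply sort green cells, split them between doxycycline and vehicle, and confirm knockdown with the antibody. I'll compare closure in three biological replicates, with the customary non-targeting shRNA control.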